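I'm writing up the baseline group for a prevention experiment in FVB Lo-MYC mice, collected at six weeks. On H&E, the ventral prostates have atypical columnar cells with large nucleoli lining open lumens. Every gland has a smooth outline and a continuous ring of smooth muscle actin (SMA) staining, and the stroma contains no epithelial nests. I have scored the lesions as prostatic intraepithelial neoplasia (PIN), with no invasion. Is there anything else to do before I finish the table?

Report them as PIN using the slides you have. Keratin 5 or p63 becomes necessary when MYC-driven glands lose their muscle, because cribriform lesions can do so before invading and be mistaken for carcinoma. Your glands all have unbroken sheaths, with no epithelium outside them, so there is no doubtful border for a basal stain to resolve. Large nucleoli and open lumens also fit the PIN expected at six weeks. Enter the PIN score for each mouse, record that no invasion was seen, and state that you assessed H&E and SMA.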